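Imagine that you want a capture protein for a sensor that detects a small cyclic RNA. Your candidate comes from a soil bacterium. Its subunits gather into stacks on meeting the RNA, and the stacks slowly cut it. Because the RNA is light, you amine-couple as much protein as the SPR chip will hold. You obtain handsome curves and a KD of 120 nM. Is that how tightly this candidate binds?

The telling detail is that the stacks do the cutting, and you have packed the subunits shoulder to shoulder. Neighbours can now form working enzyme. Fragments wash away, the signal drops, and your software calls that dissociation.

You might expect sandwiching to strengthen the grip. But the apparent off-rate is the real one plus the cleavage rate multiplied by the fraction of bound RNA in active stacks. If intact RNA rarely leaves, slow cutting becomes the main exit, and binding can look dozens of times weaker.

So spread the subunits out. Make six surfaces, halving the coupling concentration each time from 1 µM. On all six, measure the RNA and an analogue that HPLC shows is left uncut. Watch for the native KD to fall and level off while the analogue's holds still. That floor is your intrinsic KD, and the analogue should roughly agree. If you never reach a floor, you have an upper bound.

The evidence here is narrow, so heed your control. Should the analogue shift too, investigate avidity or mass transport.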